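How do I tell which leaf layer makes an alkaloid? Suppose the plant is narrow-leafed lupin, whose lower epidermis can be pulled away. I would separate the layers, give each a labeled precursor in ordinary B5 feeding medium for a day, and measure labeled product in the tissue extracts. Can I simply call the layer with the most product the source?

The day that the peel spends in B5 is what matters here. Six hours in B5 with sucrose and labeled lysine leaves this lupin's lower epidermis with almost no alkaloid, so your ranking could put the real source last. That behavior is known from one high-alkaloid cultivar. Its cause, and whether other media avoid it, remain open.

Keep the layers together during labeling. Supply detached leaves continuously through the petiole with 5 mM ¹³C₆,¹⁵N₂-L-lysine in water, alongside controls on ordinary lysine. At 0, 6, 10, 18 and 24 hours, peel replicate leaves and immediately freeze peel and remainder apart. Compare labeled lupanine and percent labeling by LC-MS, measuring labeled lysine too in case supply differs.

Fast import could mimic local production, so add quantitative PCR of biosynthetic genes and mass spectrometry imaging at 6 and 10 hours. This route works for lupanine without being a proven improvement on feeding peels. Make it your default, since no peel ever has to sit in medium.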